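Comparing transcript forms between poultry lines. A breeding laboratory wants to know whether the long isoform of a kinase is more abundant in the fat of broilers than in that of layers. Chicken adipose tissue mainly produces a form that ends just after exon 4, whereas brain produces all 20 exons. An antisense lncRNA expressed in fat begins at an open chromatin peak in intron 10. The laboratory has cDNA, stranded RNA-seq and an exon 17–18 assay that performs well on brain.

The position of the forward primer decides what this experiment measures. An antisense promoter can work in both directions, and its sense product may splice an unannotated first exon onto the host's later exons. The exon 17–18 assay would then add this RNA to the long isoform, so a difference in promoter activity could pass for a difference in full-length mRNA. Strand-specific reverse transcription is no remedy, because both RNAs are sense transcripts.

First inspect the adipose reads for sense coverage beginning near the intron 10 peak and splicing into exon 11. Then place the forward primer upstream of the peak. A pair joining exons 10 and 11 excludes both the short form and the internal transcript.

Run the old and new assays, and for each calculate Q = E^(Cq of brain − Cq of fat), where E is the amplification factor per cycle. A much larger Q from exons 17–18 suggests internal initiation. The mechanism is known from mouse cardiac Trdn and needs confirming in chicken, for example by 5′ RACE.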